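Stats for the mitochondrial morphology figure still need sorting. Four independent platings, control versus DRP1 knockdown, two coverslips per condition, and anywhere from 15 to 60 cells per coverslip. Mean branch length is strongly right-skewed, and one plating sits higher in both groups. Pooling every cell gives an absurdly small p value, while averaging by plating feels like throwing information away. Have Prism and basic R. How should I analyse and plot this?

I'd log-transform the cell values, average by plating and run a paired t test with n = 4. Averaging loses less than it seems, because all those cells make each mean more precise, while your evidence for reproducibility still comes from four platings. The pooled p value is tiny because it treats related cells as independent.

1. Take the log of each cell's mean branch length. This reduces the skew and makes the comparison a fold change.
2. Average the logs within each coverslip, then average the two coverslips, giving one value per condition per plating.
3. Enter the four pairs in Prism and run a two-tailed paired t test. Pairing takes care of the high plating, so keep it and don't normalise controls to 1.
4. Back-transform the mean difference and its 95% confidence interval. Report this as the knockdown to control ratio of geometric means, with the exact p value.
5. Make a SuperPlot on a log axis, with cells as small, faint dots coloured by plating. Overlay the plating geometric means as large symbols, joining each pair with a line. Give the numbers of platings, coverslips and cells in the legend, and say that the test used platings.

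If you or a reviewer would prefer to model every cell, load lmerTest in R, give each coverslip a unique ID and fit:

`lmer(log(branch_length) ~ condition + (1|plating) + (1|plating:condition) + (1|coverslip), data = d)`

The plating:condition term matters because it lets the knockdown effect vary between platings. This handles unequal cell counts more efficiently, but should give a similar answer. Singular fits are common with four platings, and I'd stay with the paired test if you get one.

Avoid Prism's nested t test, which ignores the pairing, and the Wilcoxon test, which can't give a two-sided p below 0.125 with four pairs. For more power in future, add platings, as about 25 cells per coverslip is usually plenty.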